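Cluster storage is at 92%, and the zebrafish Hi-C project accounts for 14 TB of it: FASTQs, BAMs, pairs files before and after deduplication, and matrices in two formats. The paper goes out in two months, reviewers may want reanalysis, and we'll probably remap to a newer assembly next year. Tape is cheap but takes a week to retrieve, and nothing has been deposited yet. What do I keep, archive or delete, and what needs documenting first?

Archive the FASTQs, keep the deduplicated pairs and one matrix format on disk, and delete the BAMs, the pairs from before deduplication and the second matrix format. Pairs and multiresolution matrices cover most reviewer requests, and next year's remapping needs only the FASTQs, for which a week's wait is fine. Archive the BAMs too if allele-specific or variant analysis is likely. This should free well over half the space.

Before deleting anything, record the sample-to-file mapping, restriction enzyme, exact assembly, software versions, commands, and filtering and balancing settings. Save the QC reports and duplicate statistics, which you can't recover from deduplicated pairs, and note which files and scripts produced each figure. If figures depend on both matrix formats, keep both, as they are comparatively small and their normalisations can differ.

The FASTQs are the only irreplaceable files, so checksum them, write them to tape and test a restore. Start the GEO/SRA or ENA submission now under embargo, since you will need the accession for the paper and it gives you an independent copy. Remove the FASTQs from disk once both copies are verified. If space is urgent, the pairs from before deduplication can go as soon as their statistics are saved and the final pairs pass an integrity check.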